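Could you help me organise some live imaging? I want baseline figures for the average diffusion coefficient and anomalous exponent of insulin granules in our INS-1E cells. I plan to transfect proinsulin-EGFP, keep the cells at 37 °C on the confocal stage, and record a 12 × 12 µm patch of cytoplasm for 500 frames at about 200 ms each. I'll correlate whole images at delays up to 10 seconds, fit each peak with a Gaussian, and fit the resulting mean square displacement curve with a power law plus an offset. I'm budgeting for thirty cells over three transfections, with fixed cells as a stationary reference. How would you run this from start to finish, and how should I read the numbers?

Let's start with what we lose by not following individual granules. Correlating two frames gives us the distribution of displacements, blurred by granule size and the optics. Pairings between unrelated granules mostly add a flat background, and constant blur goes into our offset, so the peak's widening does measure motion. Bright granules count more, and a Gaussian underweights rare long runs. That would matter greatly if fast transport dominated, but most granules jiggle locally, so we should capture the bulk well.

Do we have the timing right? With a rough diffusion coefficient of 0.001 µm²/s, a granule moves about 30 nm per frame and 200 nm in ten seconds. That broadens the peak measurably while staying well inside our field, and the longest delay is only a tenth of the movie. Stage drift would need to approach that distance to compete, and our fixed cells will reveal it.

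So we can run this as planned. We image modestly expressing cells 24 to 48 hours after transfection, equilibrated at 37 °C in buffered medium at one stated glucose concentration. We choose punctate cytoplasm away from the Golgi, use roughly 50 nm pixels and a one Airy unit pinhole, and keep bleaching low. We subtract background and each frame's mean, but keep stationary structures, since slow granules belong in our baseline. We omit zero delay, which contains the shot noise spike, fit each peak as exp(−r²/σ²) with a free centre, amplitude and baseline, then fit σ² = σ₀² + 4Kτ^α. Fixed cells should give a nearly flat curve.

We read α near one as diffusive, below one as hindered, and above one as suggesting active transport. Somewhat below one is likeliest. Because K has units of µm²/s^α, we also report D as a quarter of the slope over 0.2 to 1 second, expecting roughly 0.001 µm²/s in order of magnitude. These are sound population baselines for the labelled granules.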